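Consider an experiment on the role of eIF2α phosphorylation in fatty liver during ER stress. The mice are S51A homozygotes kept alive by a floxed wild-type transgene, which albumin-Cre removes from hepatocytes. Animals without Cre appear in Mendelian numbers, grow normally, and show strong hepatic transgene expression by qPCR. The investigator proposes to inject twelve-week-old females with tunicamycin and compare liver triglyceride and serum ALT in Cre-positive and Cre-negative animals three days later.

Use Cre-negative heterozygous transgene carriers as controls, and analyze rescued homozygotes separately as possible partial loss-of-function mutants. Abundant mRNA may add little wild-type protein, so healthy rescued mice can die from normally sublethal stress. Using them as the reference understates the pathway's importance.

Measure total liver eIF2α protein relative to nontransgenic mice. For a fold change R, the wild-type share is roughly (R − 1)/R, assuming unchanged mutant protein. Less than half is a warning, although no protective threshold is known. Pilot all three days with humane endpoints, and collect before any group deteriorates.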